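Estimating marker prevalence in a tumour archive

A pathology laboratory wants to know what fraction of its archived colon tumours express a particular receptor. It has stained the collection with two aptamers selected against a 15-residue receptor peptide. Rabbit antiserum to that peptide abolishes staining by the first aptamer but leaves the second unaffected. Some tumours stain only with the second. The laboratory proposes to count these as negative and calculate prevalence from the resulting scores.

Those tumours cannot yet be scored. Antibodies may occupy only seven or eight residues, leaving room for a genuine aptamer, so the proposed count could underestimate prevalence. Capture the antiserum's antibodies on beads, incubate with or without peptide, wash, and add aptamer. Wash again and measure retained copies by real-time PCR. Peptide-dependent recovery of only the unblocked aptamer supports a second epitope. Then check that a 50-fold molar excess of soluble receptor reduces its tumour staining while sparing an unrelated aptamer's. If both tests agree, count those tumours as provisionally positive, since additional targets remain possible.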